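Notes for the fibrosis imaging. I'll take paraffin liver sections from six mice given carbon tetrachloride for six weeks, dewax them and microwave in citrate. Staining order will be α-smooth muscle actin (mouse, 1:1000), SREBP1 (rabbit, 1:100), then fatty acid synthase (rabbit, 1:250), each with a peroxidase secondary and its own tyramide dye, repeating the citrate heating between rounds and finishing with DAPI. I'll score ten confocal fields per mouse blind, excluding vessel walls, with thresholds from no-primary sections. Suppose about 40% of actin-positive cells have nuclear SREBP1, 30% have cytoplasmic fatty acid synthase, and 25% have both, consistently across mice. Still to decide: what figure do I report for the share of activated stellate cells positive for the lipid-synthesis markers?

SREBP1 and fatty acid synthase are both detected with rabbit antibodies, so could leftover SREBP1 antibody create the overlap? It would have to survive citrate heating, which normally strips antibodies while leaving the covalently bound tyramide dye. It would also copy the nuclear SREBP1 pattern into the next channel, whereas the synthase signal is cytoplasmic. In addition, 15% of actin-positive cells have SREBP1 alone and 5% have synthase alone, which fits separate detection. Carryover is not a convincing explanation, and the counts can stand.

The double-positive cells are included in both individual totals, so the share with at least one marker is 40 + 30 − 25 = 45%. I'll calculate percentages for each mouse and give the mean and spread with n = 6.

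I'll report that about 25% of activated stellate cells, defined as actin-positive cells outside vessel walls, are positive for both lipid-synthesis markers, and about 45% for at least one, with 40% showing nuclear SREBP1 and 30% showing fatty acid synthase.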